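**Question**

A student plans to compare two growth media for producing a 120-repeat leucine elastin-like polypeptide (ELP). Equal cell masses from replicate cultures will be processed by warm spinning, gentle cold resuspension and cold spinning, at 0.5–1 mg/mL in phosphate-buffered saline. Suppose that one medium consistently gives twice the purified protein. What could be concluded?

**Model answer**

One medium might simply grow more cells, but using equal masses removes that explanation.

The comparison also follows a step that discards insoluble matter. Such steps understate yield when the target is itself insoluble at that moment. This can happen with leucine ELPs of about 20 repeats, which may stay aggregated on cooling, especially above 0.4 mg/mL. Laboratories' results are mixed, so those constructs merit a pellet check, brief warming and sonication on ice.

These chains, however, have 120 repeats. Leucine ELPs of 80–160 repeats redissolve in cold saline at these concentrations, so the product enters the fraction that is kept. The student should resuspend gently and spin as planned, and conclude that the better medium gives about twice as much ELP per unit of cell mass.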